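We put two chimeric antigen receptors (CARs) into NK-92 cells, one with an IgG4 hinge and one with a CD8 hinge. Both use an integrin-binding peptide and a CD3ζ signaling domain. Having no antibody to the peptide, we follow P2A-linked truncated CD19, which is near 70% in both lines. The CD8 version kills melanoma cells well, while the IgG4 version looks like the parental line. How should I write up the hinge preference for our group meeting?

Calling this a hinge preference could discard a good design whose receptor is simply missing. Truncated CD19 can accumulate while the CAR encoded beside it does not, even when a nearly identical vector works. The cause and frequency of this are unsettled, so check your own lines first.

1. Lyse roughly five million washed cells from each line and from parental NK-92.
2. Separate equal protein amounts under reducing conditions and probe for the intracellular part of CD3ζ. Detect GAPDH using a different antibody species and fluorescence channel.
3. Find endogenous CD3ζ around 16 kDa. Look for the CAR at about 0.11 kDa per residue, plus glycosylation.
4. Compare unsaturated CAR bands after dividing by GAPDH and the CD19-positive fraction.

If the IgG4 receptor is scarce despite clear endogenous CD3ζ, present an expression failure. Sequence that plasmid and try it without the CD19 cassette. Should expression and killing return, compare both hinges in that format. If the bands are comparable, a hinge effect becomes more plausible, though surface delivery remains untested.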